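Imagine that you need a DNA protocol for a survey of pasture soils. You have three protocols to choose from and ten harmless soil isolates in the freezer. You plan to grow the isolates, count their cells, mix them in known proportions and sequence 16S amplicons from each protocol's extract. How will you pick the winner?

Most of you would score each protocol against the mixing recipe, then adjust the bead beating until the bars matched. But that charges every discrepancy to extraction, although your counts, your cells and your copy numbers all enter the comparison too.

Even commercial mixtures can mislead you. ATCC sells a 20-strain cell mock, and there is a lot of it, perhaps more than one batch, that gives far too much *Bacillus* in V4 sequencing across extraction methods. You expect about 6%, and some kits give over 30%. Yet those methods do reasonably well on Zymo's mock. Your mixture may have no such trouble, but you should find out.

So buy a whole-cell mock as an independent second source. Put both mixtures through every protocol twice. Convert cell proportions to expected reads using 16S copy numbers, then plot observed over expected for each genus.

Now look across the protocols. Do all three get one mixture badly wrong in the same way? If so, say that in your report and rank on the other. If not, count both. Take the leader forward as your tentative protocol for the pasture soils.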